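It is tempting to call semaglutide useless when it fails to protect oxygen-starved newborn mouse brains at a dose where its relative exendin-4 succeeds. But that dose of semaglutide also lowers blood sugar, probably cancelling the benefit.

Similarly, a sensor built from a cortisol-binding DNA strand can fall silent at one temperature and respond at others, probably because temperature changes the strand's starting shape. In both cases, identical treatment leaves one contender outside its working range.

**Exercise**

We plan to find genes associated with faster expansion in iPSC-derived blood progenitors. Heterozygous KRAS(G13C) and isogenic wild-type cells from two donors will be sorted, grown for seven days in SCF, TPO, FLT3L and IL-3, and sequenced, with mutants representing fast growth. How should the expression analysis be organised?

**Solution**

The single cocktail corresponds to the single dose or temperature, though no mechanism is shared. If it disfavours mutants, the supposed growth signature will come from the slower population.

These mutants can survive and cycle better than wild type in SCF plus FLT3L while producing fewer cells in media containing IL-3. Reports from other laboratories vary, so establish the direction before labelling samples.

Add cultures in SCF plus FLT3L with and without IL-3. Record viable counts, EdU incorporation and death, then compare expression within each donor and medium, against measured growth. Do not interpret raised BCL-xL as better population survival, because the surviving mutants can express more even while their culture falls behind.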